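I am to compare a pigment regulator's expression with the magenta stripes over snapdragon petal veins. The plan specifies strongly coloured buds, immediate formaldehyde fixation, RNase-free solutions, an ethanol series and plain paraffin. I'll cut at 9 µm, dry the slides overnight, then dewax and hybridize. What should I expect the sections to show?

Most people would worry about degraded RNA, but prompt fixation and clean solutions cover that.

I'm more interested in the intense signal that must pass through several harsh baths. It is easy to write off such a signal, although a fraction may suffice for detection. Formalin might seem certain to spoil an amino-rich bacterial capsule for antibody staining, yet antiserum can still bind it well.

If I write off the stripes, I may wash away my best reference and end up guessing which cells were coloured. Snapdragon anthocyanin can actually stay visible in paraffin, for no established reason, until dewaxing and hybridization remove it.

So I expect magenta patches in the wax, subject to a trial section, and none on the finished slides. I'll photograph each section before dewaxing, taking an overview and close-ups at fixed exposure, and check the images while I can still retake them. After development I'll image those fields again and align them on distinctive cells.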